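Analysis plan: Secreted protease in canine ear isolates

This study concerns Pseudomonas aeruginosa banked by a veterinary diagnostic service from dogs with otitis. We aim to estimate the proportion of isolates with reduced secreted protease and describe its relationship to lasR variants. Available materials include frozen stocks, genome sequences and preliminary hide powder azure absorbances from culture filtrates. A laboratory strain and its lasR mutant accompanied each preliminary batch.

Primary outcome. Protease status will be defined jointly by casein and elastin degradation. Hide absorbances will not affect classification, because lasR mutants can retain that signal after losing most of their caseinolytic and elastolytic activity. Relying on it could underestimate the proportion of deficient isolates. Correct behavior of the laboratory pair does not exclude this error in other backgrounds.

Samples. Replicate cultures will be grown identically for 24 hours. Filtrates will be adjusted with medium to equal harvest OD600 equivalents and thawed no more than once.

Validation. Support for this approach comes from a narrow range of strains in a single medium, and its error rate in canine isolates is unknown. We will check separation using isogenic parent and lasR mutant pairs, including clinical backgrounds. Uninoculated medium and filtrate heated for 10 minutes at 95°C will serve as negative controls.

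Measurements. Casein clearing will be recorded as zone diameter minus 6 mm after 30 µL of filtrate has incubated on a 6 mm disk on skim milk agar at 37°C for 16 hours. Elastin reactions will contain 100 µL of filtrate, 10 mg of Elastin-Congo Red and 900 µL of buffer (100 mM Tris, 1 mM CaCl₂, pH 7.5). After shaking at 37°C for a fixed period between 6 and 18 hours, they will be centrifuged and blank-corrected A495 recorded. Serially diluted wild-type filtrate will define each assay's working range and relative activity scale.

Classification. An analyst masked to genotype will locate each threshold between the proficient and deficient controls, accounting for replicate variation. Isolates above both thresholds will be intact, and those below both will be reduced. Equivocal or discordant measurements will be repeated, with persistent discordance reported for each substrate.

Genotype comparison. Conflicts will prompt examination for metallic colony sheen and low 3-oxo-C12-homoserine lactone, both of which support LasR deficiency. Verified conflicts will be retained, since alleles and regulons differ among strains.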